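Anyone immobilizing an enzyme on zeolite particles would suppose that gentle crosslinking is safest. The product even survives washing. But a brief, cold, dilute treatment leaves much of the enzyme held only reversibly, and a stronger releasing solution carries it off. How a bond is made can determine its endurance without affecting how it first looks.

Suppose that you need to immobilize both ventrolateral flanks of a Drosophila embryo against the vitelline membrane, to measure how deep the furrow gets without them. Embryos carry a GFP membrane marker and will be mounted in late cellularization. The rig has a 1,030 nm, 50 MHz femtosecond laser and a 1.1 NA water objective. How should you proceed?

This bond also faces an easy test before a hard one. Early furrowing, when the flanks hardly move, resembles the wash, and their later ventral shift resembles the releasing solution. A weak anchor passes the first and fails the second, exaggerating how deep a restrained furrow can go.

The enzyme needs a higher dose, whereas here experience points to placement. Anchors at the tissue–membrane interface endure through invagination, and those 2–5 μm deeper detach after resisting.

1. Focus on the apical surface, as near the membrane as possible.
2. Set about 200 mW at the back aperture and 40 ms exposures.
3. Build each anterior–posterior row, following the curve.
4. Check kymographs across both rows through all of invagination.
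5. If either releases, end that analysis there, and correct depth first in the next embryo.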